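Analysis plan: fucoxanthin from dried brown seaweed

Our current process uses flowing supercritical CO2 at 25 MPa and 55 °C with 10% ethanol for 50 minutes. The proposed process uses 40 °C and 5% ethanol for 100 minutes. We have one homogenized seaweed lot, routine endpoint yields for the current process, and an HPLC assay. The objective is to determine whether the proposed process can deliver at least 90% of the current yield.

Both conditions will be run in triplicate for 100 minutes, with fractions taken every 10 minutes. Calibration will cover the dilute final fractions.

Cumulative yield in mg/g will be fitted as Y = A × (1 − exp(−kF)), where F is solvent volume delivered per gram. Each condition will receive its own A and k. A common plateau would build eventual full recovery into the model, although a weaker fluid may level off below it.

The primary outcome will be the proposed-to-current yield ratio at 50 minutes, multiplied by the proposed condition's measured gain from 50 to 100 minutes. Acceptance requires at least 0.90. We will not borrow that gain from the current process or the literature. Findings in plants range from early flattening to nearly complete catching up, so seaweed needs its own check.

Residues will be re-extracted under current conditions to reveal remaining pigment. If the proposal fails, we will vary ethanol and temperature jointly, with replicated center points, because the effect of either can depend on the other.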